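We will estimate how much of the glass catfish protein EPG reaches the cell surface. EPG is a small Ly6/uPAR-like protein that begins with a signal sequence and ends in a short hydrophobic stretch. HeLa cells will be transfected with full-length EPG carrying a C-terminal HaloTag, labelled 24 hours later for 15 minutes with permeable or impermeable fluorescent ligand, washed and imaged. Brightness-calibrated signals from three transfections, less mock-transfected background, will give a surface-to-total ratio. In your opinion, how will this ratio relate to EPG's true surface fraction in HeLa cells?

A Ly6/uPAR-like protein with a signal sequence and a short hydrophobic tail is very probably GPI-anchored, which makes the tag position critical. In the endoplasmic reticulum, that tail is cut off and replaced by the anchor. If the fusion is processed, HaloTag leaves with the tail, and EPG reaches the surface unlabelled. If the tag blocks processing, the fusion is likely to be retained, or to span the membrane with HaloTag facing the cytosol. In each case, impermeable ligand sees little, while permeable ligand still labels intracellular tag. Move HaloTag to just after the signal sequence and confirm anchoring by PI-PLC release. As designed, the ratio will probably greatly underestimate EPG's true surface fraction.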